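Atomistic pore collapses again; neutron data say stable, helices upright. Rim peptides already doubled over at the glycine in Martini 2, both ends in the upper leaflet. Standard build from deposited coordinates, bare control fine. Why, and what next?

My best bet is that the hinge is built into your Martini topology. Martinize normally assigns secondary structure from the input coordinates and keeps it fixed. If the deposited model is kinked, the glycine region can be labelled coil, turn or bend, and lose its helical dihedral restraints. Even one such residue can let the peptide fold into a U that supports the rim poorly and can take microseconds to straighten, so it survives backmapping.

Read the secondary structure string in the .itp first, then work through these:

- If the helix is broken at the glycine, rebuild from a straight helix and use -ss to assign H throughout, sparing only ends known to be disordered in the pore. Your neutron data support this, and the atomistic peptide can still bend.
- If it is continuous, look for elastic bonds holding the deposited bend, and regenerate from straight coordinates.
- If the topology is sound, preparation may be trapping surface-bound peptides. Start them upright around a pore held open, at the neutron peptide-to-lipid ratio.

Don't reuse the folded frames. Confirm that the termini sit in opposite leaflets before and after backmapping, then equilibrate for 50 to 100 ns with the pore and helices restrained. Release gradually and run three replicas of about 500 ns, since stability only counts once unrestrained. The evidence for this fix is mixed and it may not hold for your peptide, so check it by running your hinged build through the same protocol.

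If upright peptides still lose the pore, try more peptides per rim and match the neutron hydration and temperature before changing force field. Building the pore directly in atomistic detail is the fallback.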